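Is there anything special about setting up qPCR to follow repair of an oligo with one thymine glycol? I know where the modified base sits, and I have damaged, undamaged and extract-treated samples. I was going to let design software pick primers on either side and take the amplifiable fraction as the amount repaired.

That would count some unrepaired molecules as repaired, because polymerase can slip past thymine glycol. Have one primer overlap the site instead, with its penultimate A facing the lesion and its 3′ end one nucleotide further on. Use non-proofreading Taq. Far from bridging the damage, this delays it by about five to six cycles, outperforming ends before or opposite it. Proofreading leaves only about one cycle.

Evidence across sequences is lacking, so screen ends from −1 to +2 (the lesion is 0) on your pure templates. Keep the biggest gap with efficient undamaged amplification.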